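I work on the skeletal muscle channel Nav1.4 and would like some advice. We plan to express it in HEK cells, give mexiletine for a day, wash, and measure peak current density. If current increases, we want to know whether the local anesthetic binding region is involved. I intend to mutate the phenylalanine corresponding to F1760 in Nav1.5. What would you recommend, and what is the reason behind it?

Current after washout reflects a slow drug effect, which can depend on different residues from acute block. In human Nav1.5 in HEK-derived cells, mexiletine still raises F1760A current but not Y1767A current, so the phenylalanine alone can mislead. The reason is unsettled. The drug might bind the tyrosine as a chaperone, or the mutation might prevent a rise by changing folding, trafficking or gating.

Whether Nav1.4 behaves likewise is open, so mutate both corresponding residues. Use matched vehicle controls and confirm that wild type responds. Read a significantly smaller response as showing that the residue matters, without claiming binding.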